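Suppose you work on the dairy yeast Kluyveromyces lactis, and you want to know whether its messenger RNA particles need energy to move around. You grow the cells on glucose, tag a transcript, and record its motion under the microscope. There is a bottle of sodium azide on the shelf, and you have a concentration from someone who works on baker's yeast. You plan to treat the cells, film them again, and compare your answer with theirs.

Before you borrow that concentration, ask how it reached the cells. In baker's yeast, azide dropped into a growing culture takes away roughly two thirds of mRNP diffusion. Wash the cells without sugar, return them to glucose with the identical dose, and you lose only about a third. Your apparent species difference could come entirely from handling.

Why? Direct addition makes the cytosol more acidic, and acidification can slow particles with little loss of ATP. That explanation remains correlative, and we do not know why washing protects cells.

Those expectations also rest on very few particle types, so test your own yeast. Divide a culture. Give one portion 0.02% azide directly. Wash another five times in sugar-free medium and resuspend it in 2% glucose with 0.02% azide. Keep untreated, starved and washed-then-refed portions at the same medium pH. After 30 minutes, measure motion, ATP, cytosolic pH and volume, and then settle on one route. Finally, match the measured pH using sorbate. If that reproduces the slowing, you need not invoke ATP loss.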